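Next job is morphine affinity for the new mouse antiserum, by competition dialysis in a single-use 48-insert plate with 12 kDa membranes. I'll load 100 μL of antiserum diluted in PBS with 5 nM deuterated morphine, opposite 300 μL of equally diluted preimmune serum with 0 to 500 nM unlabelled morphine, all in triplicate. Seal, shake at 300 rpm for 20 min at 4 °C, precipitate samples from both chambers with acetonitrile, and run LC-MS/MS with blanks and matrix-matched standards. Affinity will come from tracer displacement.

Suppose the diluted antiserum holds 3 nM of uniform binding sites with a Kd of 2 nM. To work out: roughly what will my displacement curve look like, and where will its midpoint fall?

At equilibrium, I'd expect about 1 nM bound and 1 nM free tracer without competitor, and a sigmoidal displacement curve with its midpoint at roughly 5 nM loaded morphine.

That requires both drugs to cross the membrane, which takes hours. A shaken 24-hour incubation would probably suffice, but after 20 minutes at 4 °C, most tracer will remain on the antiserum side whether bound or free. Even displaced tracer will therefore look bound.

I should dialyse for about 24 hours and confirm that antibody-free chambers equalise. As planned, the curve will be nearly flat at high apparent binding, with no meaningful midpoint.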